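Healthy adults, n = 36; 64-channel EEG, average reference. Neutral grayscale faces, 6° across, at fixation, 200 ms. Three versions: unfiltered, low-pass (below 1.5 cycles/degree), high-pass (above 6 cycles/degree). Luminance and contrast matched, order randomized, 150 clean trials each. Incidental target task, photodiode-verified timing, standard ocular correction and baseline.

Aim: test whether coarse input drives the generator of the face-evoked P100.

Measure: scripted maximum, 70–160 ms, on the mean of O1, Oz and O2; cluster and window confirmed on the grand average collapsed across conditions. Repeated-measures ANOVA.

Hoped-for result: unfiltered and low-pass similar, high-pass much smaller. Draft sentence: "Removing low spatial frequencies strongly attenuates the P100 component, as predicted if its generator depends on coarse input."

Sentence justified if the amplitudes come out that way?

Let's see what could make that number shrink. Luminance and contrast are matched, order is randomized and timing is verified, so the obvious stimulus confounds are handled. A maximum is biased upward by noise, but 150 trials in every condition should keep that small and similar. High spatial frequencies tend to delay the response, though a window running to 160 ms leaves reasonable room.

Now, what reaches those electrodes? They record the sum of everything active at that moment. The P100 is largely extrastriate, but fine detail at fixation also drives early visual cortex strongly, typically producing a negativity over the occipital midline at around 70 to 110 ms. That negativity grows with spatial frequency, and can peak later too. So faces filtered above 6 cycles per degree are well suited to evoke it, and O1, Oz and O2 are well placed to pick it up, though whether it appears with such faces varies from lab to lab.

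Suppose the P100 generator contributes 6 µV in every condition, and the high-pass faces add an overlapping negativity of 4 µV. Your script finds about 2 µV, or picks a later shoulder, although the generator hasn't changed at all.

Wouldn't the unfiltered faces show that too, since they contain the same detail? Not nearly as much. Their energy is mostly at low frequencies, and matching contrast boosts the fine detail in the high-pass version. So cancellation also predicts similar unfiltered and low-pass peaks with a much smaller high-pass one, which is exactly your hoped-for pattern.

The collapsed grand average doesn't protect you, because two positive conditions can hide a negativity in the third. And the ANOVA only sees the maxima. The generator may really respond less, but this measure can't distinguish that from cancellation.

So those amplitudes wouldn't justify the sentence. I'd write, "High-pass filtering reduced the peak positive voltage at medial occipital electrodes between 70 and 160 ms." Before saying anything about the generator, use your 64 channels to examine each condition's scalp maps over time, looking for a midline negativity alongside a preserved lateral P100.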